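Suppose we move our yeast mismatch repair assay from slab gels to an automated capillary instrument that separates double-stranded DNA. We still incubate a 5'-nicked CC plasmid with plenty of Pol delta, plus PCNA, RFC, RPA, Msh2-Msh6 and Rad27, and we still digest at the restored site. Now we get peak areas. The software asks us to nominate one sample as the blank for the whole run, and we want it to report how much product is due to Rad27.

You might nominate the polymerase mix without repair proteins. But think about what makes its peaks. Pol delta pushes the nicked strand aside and copies past the mispair, restoring the site with no excision. Msh2-Msh6 shuts most of that down through its interaction with PCNA. Subtract that sample and you remove signal your complete reaction never had. You could even get a negative answer from a perfectly good nuclease.

First, divide moles of Msh2-Msh6 by moles of PCNA trimer. At about 1.3, expect displacement product to be nearly gone. Somewhat below 1, expect partial inhibition. Those are guides for this yeast system and substrate, so titrate your own mixture.

Second, load four samples: the polymerase mix alone, with Msh2-Msh6, with Rad27, and with both. As you go from the mix, to Msh2-Msh6, to both, you should see product, then almost none, then product again.

Third, switch off automatic subtraction and look at the traces. A displaced flap slows the fragment carrying it while its partner runs normally. Check how your capillary handles that fragment using the polymerase-only sample, with a gel alongside, because a narrow integration window could miss it. Report total cut DNA and mature product, with both normal sizes, separately.

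Fourth, choose your blank. It is the sample with Msh2-Msh6 and no nuclease. Subtract its product fraction from that of the complete reaction. You can leave Pol delta as it is.

Fifth, prove that the flat trace means suppression. Add PCNA or cut back Msh2-Msh6, and the peaks should return.

Finally, if you want to call the repair mismatch-directed, substitute a mispair-binding mutant in the complete reaction. It still suppresses displacement, but it fails to support Rad27-coupled repair. You need that test because enough Rad27 can produce normal-sized fragments with no Msh2-Msh6 at all.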